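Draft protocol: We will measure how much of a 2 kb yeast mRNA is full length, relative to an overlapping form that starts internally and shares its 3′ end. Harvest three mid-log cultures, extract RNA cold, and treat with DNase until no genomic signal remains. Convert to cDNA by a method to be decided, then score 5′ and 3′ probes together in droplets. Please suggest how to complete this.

Comments: Genomic DNA could imitate the long form, but your DNase endpoint takes care of that. The undecided step matters because length will be read from a replica. Unfinished or piecemeal replicas make their originals seem shorter than they are.

Here, incomplete cDNA would inflate the 3′-only count and exaggerate internal initiation. Both one-step and two-step workflows can do this, with unexplained disagreement among labs. The method below can keep linkage across nearly 3 kb of mammalian RNA, but needs checking in yeast.

1. Design one gene-specific primer just downstream of the 3′ amplicon, and use no hexamers.
2. Reverse transcribe about 500 ng of RNA in a tube with SuperScript IV.
3. Dilute the cDNA so that under 20% of droplets are positive.
4. Put full-length synthetic RNA through the same steps, and proceed only if its Poisson-corrected intact fraction is close to that found by electrophoresis.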